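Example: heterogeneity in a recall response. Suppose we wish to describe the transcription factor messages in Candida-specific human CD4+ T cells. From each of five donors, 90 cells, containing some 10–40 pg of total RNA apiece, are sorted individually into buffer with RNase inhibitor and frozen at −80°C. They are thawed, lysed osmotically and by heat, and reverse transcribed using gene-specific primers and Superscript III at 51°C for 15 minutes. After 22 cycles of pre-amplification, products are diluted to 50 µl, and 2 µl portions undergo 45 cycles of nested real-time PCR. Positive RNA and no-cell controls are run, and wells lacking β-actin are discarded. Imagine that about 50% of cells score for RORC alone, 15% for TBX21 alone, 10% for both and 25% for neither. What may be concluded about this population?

The question I would weigh first is whether one cell supplies enough message. Your 10–40 pg is generous for a T cell and suggests activated cells. The whole lysate is reverse transcribed with specific primers, and 22 cycles could turn one cDNA into as many as 170,000 copies per 2 µl portion, so dilution loses essentially nothing. The limiting step is initial capture. At a rough efficiency of 30%, you would miss a cell with ten transcripts about 3% of the time, but one with three about a third of the time. Weak expressers will sometimes be lost, and abundant β-actin cannot exclude that.

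Could such losses make a uniform population look mixed? Every cell would need to yield, on average, less than one cDNA per target, which is low for activated cells expressing these genes. Random detection at your overall rates, 60% for RORC and 25% for TBX21, would also give 15% double positives, and variable cell quality would raise that figure. You see 10%, which, if it holds within donors, favours real differences between cells.

You can conclude that the population is heterogeneous at the message level, with RORC predominating, a smaller TBX21-positive group and a minority containing both. That fits a Th17-skewed Candida response with Th1-like and Th17/Th1-like components. Report the percentages as detection frequencies, with 10% co-expression probably a lower bound. Because transcription fluctuates, the 25% scoring for neither need not be a separate lineage, and these messages alone do not establish protein expression or stable commitment.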